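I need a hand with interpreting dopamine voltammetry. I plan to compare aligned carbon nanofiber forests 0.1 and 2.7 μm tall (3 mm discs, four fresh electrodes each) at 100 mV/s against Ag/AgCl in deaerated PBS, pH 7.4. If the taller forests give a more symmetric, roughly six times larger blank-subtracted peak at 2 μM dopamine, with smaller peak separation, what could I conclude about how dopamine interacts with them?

The usual reading of peak shape was developed for flat electrodes, where dissolved reactant arrives by diffusion from an effectively unlimited solution. A symmetric peak with small separation then suggests a surface-bound reactant. This silently assumes that no solution is held inside the electrode. A forest does hold solution, and exhausting that thin layer can also give symmetric, closely spaced peaks without adsorption.

The size of this contribution can be estimated. A 3 mm disc has an area of 0.071 cm², so a 2.7 μm forest holds at most 19 nL. At 2 μM, that is about 40 fmol of dopamine, or 7 nC for two-electron oxidation, giving an ideal thin-layer peak of roughly 15 nA at 100 mV/s. Ordinary diffusion to the same disc gives roughly 80 nA, taking a diffusion coefficient of 6 × 10⁻⁶ cm²/s. A sixfold increase from that baseline requires about 400 nA more, so trapped solution falls short by more than twentyfold.

Extra carbon area could also speed apparent electron transfer, narrowing the separation and sharpening the peak. However, the diffusion layer is roughly 10–20 μm thick, well beyond the forest height, so both electrodes draw dissolved dopamine through essentially the same footprint. Faster kinetics might raise the peak by up to roughly twofold, but would leave a diffusional tail and would not plausibly give sixfold. By contrast, the extra current needs only around a picomole of dopamine accumulated before the sweep, a small fraction of a monolayer on these fibers.

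The result would therefore support dopamine adsorbing on the nanofibers, with adsorbed dopamine dominating the tall forests' response at 2 μM. It would not establish stronger binding per site or intrinsically better catalysis, because more surface of the same kind is enough to explain it.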